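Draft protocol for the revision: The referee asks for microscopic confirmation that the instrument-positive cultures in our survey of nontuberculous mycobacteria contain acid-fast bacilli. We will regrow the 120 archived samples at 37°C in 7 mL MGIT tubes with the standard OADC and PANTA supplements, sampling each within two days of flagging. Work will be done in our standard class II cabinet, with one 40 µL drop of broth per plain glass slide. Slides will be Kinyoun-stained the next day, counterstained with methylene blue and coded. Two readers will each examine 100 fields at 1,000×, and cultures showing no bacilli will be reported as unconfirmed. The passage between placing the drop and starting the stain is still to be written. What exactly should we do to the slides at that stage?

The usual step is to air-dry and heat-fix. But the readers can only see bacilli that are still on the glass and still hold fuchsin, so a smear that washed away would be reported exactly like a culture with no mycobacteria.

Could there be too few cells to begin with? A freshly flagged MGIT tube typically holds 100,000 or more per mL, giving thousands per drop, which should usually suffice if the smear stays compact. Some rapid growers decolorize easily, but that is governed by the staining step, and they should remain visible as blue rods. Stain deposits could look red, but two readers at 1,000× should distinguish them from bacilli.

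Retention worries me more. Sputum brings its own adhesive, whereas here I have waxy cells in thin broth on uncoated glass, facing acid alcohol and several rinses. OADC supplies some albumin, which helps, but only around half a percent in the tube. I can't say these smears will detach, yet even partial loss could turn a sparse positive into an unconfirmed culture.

What would show that a treatment really holds the cells? A visible film wouldn't, since medium alone can leave one. I need bacillary counts from equal drops of the same broth, fixed in different ways.

That gives me a test, but no amount of thought about this protocol would supply the best treatment. Limited experimental evidence indicates that albumin and heat alone let much of the deposit wash away, and that following heat with UV-C makes it hold far better. The effect needs albumin, and the amount in OADC is enough. Cross-linking of the protein is the suspected explanation.

I would write the passage as follows. Spread the drop over a circle 1 cm across and let it dry completely in the cabinet. Heat-fix at 65°C for two hours. Leave the slides uncovered, smear side up, under the germicidal lamp in the closed cabinet for at least four hours, then box them until staining the next day, handling them as potentially viable.

Lamps vary and UV can weaken acid-fast staining, so first run paired slides from a few freshly flagged cultures, shielding one of each pair with dark paper, and count well-stained bacilli in 100 fields.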